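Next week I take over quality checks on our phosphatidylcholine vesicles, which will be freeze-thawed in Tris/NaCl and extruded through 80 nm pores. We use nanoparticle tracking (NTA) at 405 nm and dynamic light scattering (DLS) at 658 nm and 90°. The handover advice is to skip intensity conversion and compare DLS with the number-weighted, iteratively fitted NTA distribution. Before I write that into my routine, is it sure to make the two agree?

No, I can't count on a match for every batch, but it is the better comparison for these vesicles and optics. Leaving the distribution unconverted roughly halves the average gap between its relative variance (RV) and the DLS polydispersity index (PDI). Some gap will remain, and even close agreement is a cross-check rather than proof of the true width.

I also know what the alternative does. Thin-shell conversion brings little improvement in the means and typically leaves RV around 40% below PDI, enough to let a polydisperse batch slip under 0.1. That pattern is clearest in freeze-thawed material like ours. Conversion can widen a broad distribution toward PDI, as with 400 nm extrusion without freeze-thawing, but that isn't what I'll be making. I can adopt the advice straight away.

My routine will go like this.

1. I'll take three DLS readings of 1 min as my starting setting, and fit cumulants for diameter and PDI.
2. I'll follow with three NTA videos of 30 s, excluding short tracks so they don't broaden the result.
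3. For each remaining track i and candidate diameter dⱼ, I'll calculate Lᵢⱼ, the likelihood of its mean squared displacement given its length and Brownian motion at that diameter.
4. Starting from equal fractions fⱼ, I'll iterate toward maximum likelihood, replacing each fⱼ with the average over tracks of fⱼLᵢⱼ/ΣₖfₖLᵢₖ. That matches PDI better than turning tracks directly into sizes, and I needn't assume a lognormal shape.
5. I'll stop once chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1% from one round to the next.
6. I'll calculate the mean, μ = Σfⱼdⱼ, and RV = Σfⱼ(dⱼ − μ)²/μ².

Beginning with next week's first batch, my log will pair the unconverted μ with the DLS diameter and the unconverted RV with PDI.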